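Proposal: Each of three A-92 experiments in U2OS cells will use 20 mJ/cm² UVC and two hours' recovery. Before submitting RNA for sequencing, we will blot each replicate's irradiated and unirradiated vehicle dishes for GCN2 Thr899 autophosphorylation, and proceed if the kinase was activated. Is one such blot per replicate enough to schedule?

Review: Passing samples on a single, possibly saturating signal gave me pause, because such signals can stay high after most activity has gone. That misleads when one is measuring a loss. Under A-92, Thr899 can persist although eIF2α phosphorylation is blocked, inviting overdosing. Labs disagree about this, so dose selection needs its own check for the lowest concentration that prevents the Ser51 rise without inducing one.

These blots, however, contain only vehicle samples and ask whether irradiation switched GCN2 on. An induced Thr899 band answers exactly that, and no inhibition is being estimated from it. Schedule one blot per replicate, run the paired lysates side by side, and submit the RNA when the irradiated lane shows a clear increase.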